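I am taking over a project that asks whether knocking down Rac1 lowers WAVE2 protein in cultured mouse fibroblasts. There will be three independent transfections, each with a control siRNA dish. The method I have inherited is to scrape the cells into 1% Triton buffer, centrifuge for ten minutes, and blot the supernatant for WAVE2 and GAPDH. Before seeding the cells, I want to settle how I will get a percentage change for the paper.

Before anything goes into the centrifuge, I will take an aliquot of each well-mixed lysate and boil it in SDS sample buffer. That sample holds the total I am being asked about. The supernatant is only one fraction, and if knockdown changed how much WAVE2 sediments, I could mistake that for a change in amount.

This happens to the worm relative, WVE-1, whose pelleted share in detergent-free homogenates varies with genotype even at 1,000 rpm. It is not established for mouse cells or Triton lysates, but saving the pellet takes only minutes, so I will do that too.

I will resuspend each pellet to its supernatant's volume and run equal volumes of input, supernatant and pellet, with GAPDH as the soluble control. Pellet plus supernatant should match the equivalent input, and pellet divided by their sum gives the share removed.

A drop confined to the supernatant will mean that I report altered partitioning. A drop in normalized uncleared lysate will mean that I report less WAVE2, with the percentage calculated from those lanes.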